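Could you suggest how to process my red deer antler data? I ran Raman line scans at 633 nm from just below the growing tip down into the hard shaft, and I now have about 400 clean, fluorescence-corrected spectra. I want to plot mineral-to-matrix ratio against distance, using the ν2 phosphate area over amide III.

Separate the matrix shoulder near 393 cm⁻¹ from the phosphate before taking any ratio. Plain integration counts it as mineral, flattering the young tip most, and anchoring a baseline there discards real phosphate.

Fit 375–500 cm⁻¹ with five non-negative Gaussians. Hold one at 388–397 cm⁻¹ for the matrix, and start four at 420, 430, 450 and 460 cm⁻¹, restricting their widths so they leave the shoulder alone. Establish the shapes on your mean spectrum, then fit each position. Sum just the four phosphate areas and divide by amide III.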